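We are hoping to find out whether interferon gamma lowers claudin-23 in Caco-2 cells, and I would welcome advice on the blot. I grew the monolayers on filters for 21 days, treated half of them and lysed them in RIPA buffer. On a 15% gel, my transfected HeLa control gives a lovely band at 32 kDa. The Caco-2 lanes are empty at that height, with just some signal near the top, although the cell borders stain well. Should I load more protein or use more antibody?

Test that upper signal before changing either, because it may be your claudin-23. The HeLa lane shows that the antibody binds the protein, but it cannot tell you where the native form travels. In T84, another colonic line, that can be around 130 kDa, probably because the protein stays in an oligomer that resists SDS. The evidence for this size is slim, so let your own cells settle it.

1. Switch to a gradient gel and a transfer that cover about 15 to 250 kDa, and image the membrane whole.
2. Most importantly, run Caco-2 cells with a non-silencing shRNA next to two independent claudin-23 knockdowns. Any band that weakens with both counts, at any height. One that persists despite good depletion is probably background.
3. Harvest everything at the same age and confluence, since expression climbs with differentiation, and check that knockdown also dims the border staining.
4. Compare treated and untreated cultures using the validated bands, normalised to total protein.

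When you write it up, give the observed mass and your lysis, reduction and heating conditions.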